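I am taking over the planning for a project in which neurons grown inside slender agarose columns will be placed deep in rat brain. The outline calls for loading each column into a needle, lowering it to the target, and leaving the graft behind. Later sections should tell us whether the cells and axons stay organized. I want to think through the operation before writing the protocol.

What catches my eye is that a soft gel will sit behind an uncovered opening all the way down. In rats, that arrangement occasionally yields flattened cell aggregates and wavy axons, however narrow the needle and gentle the release. The support is thin, just some qualitative histology, but the damage is present from the start and would muddle my reading of later sections. Tissue entering the bore might be the reason.

I want a breakable cap, then. Grafts delivered with one keep recognizable cell body and axon compartments, going by limited sections with no comparison group alongside.

I can make it from Isoplast tubing just wider than the needle, closing the end with a bag sealer. I will leave 0.5 mm of seal and slit that three times lengthwise. My protocol will say to sleeve the loaded needle, open the dura, descend, and hold the needle fixed while pulling the sleeve up to break it. Needle and sleeve will then come out over a plunger held by a stationary arm.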